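A control with an activity of its own can hide the effect that it was meant to isolate. Consider CLR03, the supposedly inactive analogue of the molecular tweezer CLR01. In serum-free fibroblasts, it lowers viability at doses that are harmless with CLR01, for unknown reasons. Any signal needing healthy cells then drops in the control wells, so genuine inhibition by CLR01 looks small or nonspecific.

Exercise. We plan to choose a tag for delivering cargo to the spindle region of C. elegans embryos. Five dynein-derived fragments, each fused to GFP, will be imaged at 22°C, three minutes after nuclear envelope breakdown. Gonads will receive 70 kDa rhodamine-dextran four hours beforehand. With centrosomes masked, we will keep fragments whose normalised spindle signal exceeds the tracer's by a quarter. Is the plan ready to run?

Solution. The pass mark depends on a substance whose inactivity is assumed, and any activity resembling the candidates' will raise that mark. Dextran corresponds to CLR03, the fragments to CLR01, and spindle accumulation to the fall in signal. A tracer enriched f-fold makes every score f-fold too low. Since dynein itself peaks at only about 1.5–1.7 times initial embryo intensity, useful fragments could all be rejected.

The plan needs a different tracer. Dextran accumulates in the spindle region after breakdown, whereas polyethylene glycol (PEG) does not, a contrast that is unexplained and thinly documented. CLR03 can be used at a lower dose, but here the chemistry should change, and resizing is unlikely to help because different dextrans accumulate almost simultaneously. Try nonreactive rhodamine-PEG of 20–40 kDa, keeping the four-hour wait. Imaged alone, it should be excluded from intact pronuclei and then reach a spindle-to-cytoplasm ratio near one. If it rises clearly higher, change the dye or polymer. If it passes, score the fragments against it.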